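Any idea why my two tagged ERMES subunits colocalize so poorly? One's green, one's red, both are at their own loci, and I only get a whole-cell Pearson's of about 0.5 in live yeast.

My best bet is that your strain is fine and whole-cell Pearson's is the wrong measure. ERMES forms only a few small, dim spots per cell, so most of the pixels you're correlating contain noise and autofluorescence. Even perfectly matched spots can give 0.5.

The quickest check is to count spots instead. Detect them separately in each channel in 30 to 50 cells, using ComDet in Fiji for example, and score the fraction with a partner within about 250 nm, in both directions. If most pair up, report that, with spots randomly placed along the mitochondria as your chance control.

If many don't pair, the pattern tells you why:

1. Offsets in random directions suggest movement between exposures. Acquire both colours at each z plane, or simultaneously, rather than taking one whole stack after the other. Fixing for 10 to 15 minutes in 4% formaldehyde should remove these offsets, at some cost in brightness.

2. Green spots with weak or missing red partners suggest a dim, bleached or slowly maturing red tag. Image red first with a longer exposure, and consider mScarlet-I if you're using mCherry.

3. A consistent shift means the channels are misregistered. Image 100 nm multicolour beads and apply the correction, including in z.

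4. Diffuse signal or bright unpaired spots suggest that a tag is disturbing its protein. Compare mitochondrial shape and growth on glycerol with the parent and both single-tagged strains. If they differ, change the linker or fluorophore. Even with normal growth, C-terminally tagged Mmm1 can form unpaired spots away from mitochondria in a minority of cells, so don't count those as contacts. Mdm12 and Mdm34 generally tolerate C-terminal tags, so they make a good fallback pair.

For the next session, use log-phase cells in synthetic medium, immobilized on concanavalin A, and bring the untagged parent to judge background. Also take two consecutive green images and calculate Pearson's between them. If green against itself only gives 0.6, then 0.5 between colours is about as good as your imaging allows.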